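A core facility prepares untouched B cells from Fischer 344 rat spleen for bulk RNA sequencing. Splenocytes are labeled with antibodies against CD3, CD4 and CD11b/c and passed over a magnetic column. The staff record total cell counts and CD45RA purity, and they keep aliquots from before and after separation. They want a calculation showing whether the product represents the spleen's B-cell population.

Suppose the input holds M marginal zone B cells and F follicular B cells. Handling preserves a fraction h of each, and the column additionally captures a fraction d of the marginal zone cells. The outputs are then hM(1 − d) and hF.

Both subsets express CD45RA, so purity can remain high whatever d is. Dividing each output by its input, however, gives recoveries of h(1 − d) and h. Hence:

d = 1 − (marginal zone recovery / follicular recovery).

Experience with mice suggests that d should be zero. In rats, though, most marginal zone B cells display CD4, nearly half at roughly T-cell density, whereas follicular cells escape the antibody. With this cocktail, d could reach about 0.5 or more, and the RNA would overrepresent follicular cells. That figure is a prediction from staining, so measure your own.

Stain both aliquots, gating marginal zone cells as IgM-high, IgD-low and follicular cells as IgD-high. Multiply each frequency by the total count to obtain inputs and outputs. Above all, remove anti-CD4, since anti-CD3 already captures T cells, and confirm that d approaches zero.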